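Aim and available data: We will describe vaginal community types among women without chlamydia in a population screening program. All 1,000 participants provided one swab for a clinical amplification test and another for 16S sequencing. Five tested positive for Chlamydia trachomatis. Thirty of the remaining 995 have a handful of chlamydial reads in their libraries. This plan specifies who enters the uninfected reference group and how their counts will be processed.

A diagnostic detects only what its swab delivers, so some infections are missed. Where infection is common, such misses can explain most chlamydial reads among negatives and warrant confirmation on separate specimens.

Our prevalence, however, is 0.5%. Assuming 95% sensitivity and near-perfect specificity, about 0.025% of negatives would be infected, which is less than one woman. Even 80% sensitivity predicts only about one, far short of thirty.

We will therefore retain the diagnostic labels, treat the traces as probable contamination, and perform our routine review of blanks and plate positions.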